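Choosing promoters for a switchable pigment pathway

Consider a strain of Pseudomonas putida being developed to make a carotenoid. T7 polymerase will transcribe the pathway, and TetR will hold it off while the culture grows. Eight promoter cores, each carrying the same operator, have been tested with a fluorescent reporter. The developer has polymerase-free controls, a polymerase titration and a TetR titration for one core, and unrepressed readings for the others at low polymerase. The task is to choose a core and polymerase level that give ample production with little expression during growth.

Expect the off state to rise with core strength and polymerase supply. Repressed T7 promoters can retain a leak that additional repressor does not remove, so assuming a common floor flatters the strongest designs. Describe steady-state output as

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where x = T/K_A.

T and R are reporter-calibrated polymerase and TetR levels. Check the controls for host transcription, then fit background β, maximum α, exponent m and activation constant K_A to the polymerase titration. Let m vary. Each remaining core's unrepressed reading supplies its own K_A.

Extend the TetR titration until output flattens while TetR is still increasing. The transition gives K_R and n, and the plateau gives δ = (floor − β)/x. These three values belong to the repressor and operator arrangement.

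Choose the smallest x that meets the production target, since further drive adds leak even after activation saturates.

This relationship comes from E. coli and needs checking in Pseudomonas. Measure floors with a very different core and a second polymerase level. Floor minus β should be proportional to x.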